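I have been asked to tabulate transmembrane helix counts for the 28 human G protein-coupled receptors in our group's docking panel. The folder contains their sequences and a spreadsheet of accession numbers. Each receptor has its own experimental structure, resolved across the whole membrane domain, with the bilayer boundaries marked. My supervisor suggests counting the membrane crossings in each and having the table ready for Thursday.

Is there any reason to do more than count? Family surveys go wrong when the numbers come from a sequence-based predictor. Relatives share whatever feature confuses the program, so one mistake repeats across the set, however good its general benchmark, its profiles or our knowledge of the fold. Reports on which tools suffer are mixed, so with sequences alone I would have to test several on known receptors myself.

Here, though, every receptor has an experimental structure covering the entire membrane domain. No topology predictor stands between the data and my count, so there is no prediction error to repeat. These structures are the very evidence I would use to judge a predictor, and a consensus would just hand their answer back to me.

I will do as suggested. I will open each structure, select the receptor chain and count the helices that cross the marked bilayer. A short helix lying along the membrane surface does not count as a crossing. The table needs the receptor name, the structure identifier and the count, and Thursday is comfortable.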